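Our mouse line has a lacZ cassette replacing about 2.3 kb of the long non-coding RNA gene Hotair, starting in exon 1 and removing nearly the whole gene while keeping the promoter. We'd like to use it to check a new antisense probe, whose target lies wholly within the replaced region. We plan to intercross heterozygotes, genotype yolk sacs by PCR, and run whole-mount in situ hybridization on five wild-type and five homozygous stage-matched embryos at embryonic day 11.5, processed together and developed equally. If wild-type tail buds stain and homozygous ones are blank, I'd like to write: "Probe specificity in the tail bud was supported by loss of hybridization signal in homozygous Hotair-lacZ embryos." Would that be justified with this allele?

The comparison depends first on whether homozygotes can still make the sequence your probe recognizes. Keeping the promoter means the locus can still be transcribed, producing lacZ RNA and perhaps remnants of Hotair. That would matter if the probe overlapped retained sequence, but its target lies wholly within the replacement, so no transcript from this allele can contain it. The reporter should not produce colour of its own either, since β-galactosidase does not act on the usual in situ detection substrates.

Next is whether the signal could vanish even if the probe were binding something else. Hotair lies within the HoxC cluster, and a deletion with an inserted cassette could alter neighbouring genes expressed in the tail bud. That would complicate attributing a phenotype to the RNA. To mislead you here, though, the probe would have to bind another transcript strongly enough to account for the staining, and the allele would also have to all but abolish that transcript. Hotair is transcribed opposite to the Hoxc genes, so your antisense probe has the same orientation as their RNAs and would not pair with transcripts reading through the region on that strand. Nor is it directed at a shared homeobox. What remains requires two separate coincidences, and the word "supported" leaves appropriate room for it.

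A blank could also reflect missing tissue, a younger embryo or a failed reaction. The tail bud is directly visible in a whole mount, so its absence would not pass unnoticed, and stage matching deals with timing. Processing together and developing equally makes the wild types a positive control for the reagents, while sporadic failure is very unlikely to pick out exactly the five homozygotes among ten embryos. Maternal contamination of a yolk sac would tend to make a homozygote look heterozygous, which would exclude it from the comparison without putting it in the wrong group.

Finally, your sentence claims specificity only in the tail bud, where you will have tested it, and makes no claim about Hotair function. The allele suits that purpose, so go ahead as planned. If the wild types stain and the homozygotes are blank, the sentence is justified as written.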